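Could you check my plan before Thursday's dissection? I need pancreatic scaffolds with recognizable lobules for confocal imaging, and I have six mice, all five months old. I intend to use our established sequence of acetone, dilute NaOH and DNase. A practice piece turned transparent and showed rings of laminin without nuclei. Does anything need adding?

Extracting cells directly is standard, and its weakness appears in embryonic or newborn pancreas, whose matrix can cave in without them. Such tissue needs a 5-minute crosslink in 5 mM EDC carbodiimide beforehand. Your mice are five months old, so their matrix is mature and you can proceed as planned. Defat in acetone, stop the NaOH at transparency, digest with DNase and wash thoroughly. As with any batch, confirm that cellular material is gone and compare the lobules and laminin outlines with an untreated piece.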